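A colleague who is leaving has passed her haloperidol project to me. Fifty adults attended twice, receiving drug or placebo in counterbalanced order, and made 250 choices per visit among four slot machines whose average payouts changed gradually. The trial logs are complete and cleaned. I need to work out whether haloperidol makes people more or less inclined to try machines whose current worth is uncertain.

The decision that matters most is how I handle repetition. People return to machines they played several trials ago, whatever those paid. These are also the least uncertain machines, so a bonus for only the last choice lets the remaining habit count against exploration. If haloperidol reduces both habit and exploration, I could see no effect.

1. I'll track each machine's expected payout μ with a Kalman filter.

2. I'll set a choice trace H to zero at the start of each visit and update all machines after every play: H_i ← H_i + α(1[i played] − H_i). The rate α is estimated between 0 and 1. Low values give long memory, while 1 reproduces the last-choice bonus.

3. I'll define U_i as the number of different machines played since i was last played, from 0 to 3, assigning 3 to untouched machines.

4. Using values from before each play, I'll calculate P(i) ∝ exp[β(μ_i + φU_i + ρH_i)]. Here β is inverse temperature, φ is directed exploration and ρ is perseveration strength.

5. I'll fit hierarchical drug shifts on all four parameters, with α on a logit scale. The drug could change either the strength or the duration of habit, so both must be free. The group shift in φ is my answer.

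6. Within each condition, I'll cross-validate four models, crossing trace or last-choice bonus with count or Kalman uncertainty. The count can fit as well or better, but its edge is uncertain once the trace is included.

7. I'll regress choices on several lags of choices and rewards, looking for repetition beyond lag one. If α is near 1 on both visits, the simpler model will do.

8. I'll test parameter recovery, making sure that simulated changes in ρ or α alone don't come back as changes in φ.

The trace's benefit to fit is well supported, but evidence that it changes drug conclusions is thin. I'll show the effect under every model, noting that φ's units depend on the bonus.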